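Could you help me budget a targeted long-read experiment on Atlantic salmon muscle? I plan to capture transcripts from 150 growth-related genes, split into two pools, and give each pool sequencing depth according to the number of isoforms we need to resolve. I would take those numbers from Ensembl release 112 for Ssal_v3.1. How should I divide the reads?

Start by tallying transcripts per gene across the whole, unfiltered GTF, because your budget inherits any limit in those numbers. That annotation goes no higher than ten, so a target listed with ten has to be treated as having ten or more. A strictly proportional split could shortchange a pool rich in such genes, and the file cannot tell you by how much.

Record what fraction of each pool is listed at ten. Make the proportional split your provisional allocation, and hold some sequencing in reserve for the pool with the larger fraction.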